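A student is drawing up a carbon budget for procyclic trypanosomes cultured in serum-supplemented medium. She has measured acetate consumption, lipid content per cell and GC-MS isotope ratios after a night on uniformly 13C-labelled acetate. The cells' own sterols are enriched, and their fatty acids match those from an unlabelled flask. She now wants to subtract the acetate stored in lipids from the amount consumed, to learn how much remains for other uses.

Let a pool containing C carbon atoms include T from tracer. Its excess enrichment is approximately T/C. With equal T, a fatty acid pool five to ten times larger shows five to ten times less excess than sterols, potentially within control scatter, s. Flat readings therefore imply only that T is below roughly sC, the likely reason substantial synthesis goes unseen here.

Radioactivity follows T alone, with negligible background. She should feed [1-14C]acetate, separate transesterified lipids by thin-layer chromatography, and calculate retained acetate as band dpm divided by medium dpm per nmol. Both bands enter her subtraction and may be similar.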